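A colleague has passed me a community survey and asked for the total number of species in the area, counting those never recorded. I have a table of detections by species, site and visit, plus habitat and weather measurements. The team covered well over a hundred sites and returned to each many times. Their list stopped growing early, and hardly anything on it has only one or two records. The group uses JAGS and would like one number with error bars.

The shortage of rarely recorded species suggests that almost nothing was missed. For a data-augmented occupancy model in JAGS, that is where richness converges worst. I will add all-zero species and sum the inclusion indicators w to get N, but those indicators may crawl, leaving R-hat above 1.5 or infinite.

Perhaps this is because, with z ~ Bernoulli(wψ), a species can be switched off only while occupying no sampled site. That explanation is untested, and other samplers or priors may behave differently, so I will watch how often mine switch.

1. I will put Beta(0.001, 1) on inclusion and normals with SD 2.25 (precision about 0.2) on logit community means. Very wide normals and uniform inclusion invite huge upper limits.

2. From a pilot, I will draw occupancy ψ and detection p from the community distributions and average [1 − ψ(1 − (1 − p)^J)]^S, for S sites and J visits. That estimates the share missed.

3. If it is near zero, I cannot count on longer runs. I will vary the starting indicators, read every chain's N trace, and diagnose hyperparameters on their own. A chain parked at the observed count can pass for precision, so persistent sticking goes in the report. This step matters most here.

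4. If the share exceeds roughly 15–20%, mixing should be easier, but the estimate will be broad and often inflated. I would claim only that species may remain unfound.

5. I will add rows until under 1% of draws fall in the top tenth of the span from the lowest sampled N to the ceiling, or cap N at a known regional pool.

6. I will try alternative priors and covariates, since omitted predictors can produce confident underestimates. I will also inspect detectability's lower tail: too heavy raises N, and too light lowers it. Nearly undetectable species remain possible regardless.

If my colleague can do without N, a fixed list should run considerably faster.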